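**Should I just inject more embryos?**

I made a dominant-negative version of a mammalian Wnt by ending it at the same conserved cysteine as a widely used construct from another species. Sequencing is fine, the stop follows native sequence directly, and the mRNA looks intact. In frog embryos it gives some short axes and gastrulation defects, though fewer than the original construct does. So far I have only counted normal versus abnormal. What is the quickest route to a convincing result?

**Accepted answer**

Compare a few stop positions before scaling up. Your clone can be exactly as designed and still make a poor inhibitor, because orthologs do not necessarily share a best endpoint. Human WNT11 becomes a better dominant negative when cut 12 residues ahead of the traditional site, losing the cysteine. Frog Wnt11b becomes a worse one. You therefore cannot rely on either "keep the cysteine" or "go shorter."

Here is what I would do.

1. Keep your clone and make another ending about 12 residues sooner, plus whatever nearby stops you can afford. Continue to avoid added tails. If yours is human WNT11, the stop after 271 is the favorite.

2. Run them side by side in sibling embryos at one mRNA dose. Include the intact ligand and the original inhibitor.

3. Do a western with an antibody whose epitope is present in everything you compare. Normalize each lane for loading, then to the intact ligand. A faint band could explain your mild phenotype. Instability would be a plausible cause, although a blot cannot prove it.

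4. Change your scoring. Too much and too little Wnt can both spoil gastrulation, so your counts do not yet show inhibition. For Wnt11, inject dorsally and sort pitx2c into left, right, bilateral and absent. Blocking the signal raises the absent share, while surplus ligand mostly gives bilateral expression. A β-catenin reporter will not help, since both forms lower it. For another Wnt, find a readout on which your two references differ.

5. Choose a construct with both good protein levels and the inhibitory phenotype. For Wnt11, verify that nodal1 falls in the left-right organizer, using plasmid to spare that tissue. Try rescuing with normal ligand.

6. Now work out embryo numbers from that construct's preliminary rates.

The evidence here is narrow, coming from overexpression of one pair of orthologs. Your own series will show whether the endpoint is what limits your construct.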